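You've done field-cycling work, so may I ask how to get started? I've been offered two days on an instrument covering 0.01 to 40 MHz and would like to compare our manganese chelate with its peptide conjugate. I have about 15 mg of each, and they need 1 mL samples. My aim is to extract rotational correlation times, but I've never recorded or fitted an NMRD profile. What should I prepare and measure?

I haven't run an instrument myself, but I'd aim for both compounds at 25 and 37 °C, adding 10 °C if time allows.

- Prepare 1 mL of each at about 1 mM Mn in 50 mM HEPES, pH 7.4, plus a blank. A 3 kDa conjugate needs about 3 mg.
- Measure Mn by ICP and remove free Mn beforehand, as it inflates low-field relaxivity. Avoid phosphate.
- Record 20 to 25 logarithmically spaced fields, with extras above 10 MHz, where slower rotation shows most clearly. Use about 16 delays per field and prepolarise below roughly 10 MHz.
- Allow 15 minutes for temperature equilibration and one to two hours per profile. Run both at 25 °C first.
- Check the conjugate's r1 at 20 MHz at 1, 0.25, 0.1 and 0.025 mM, ideally beforehand. Some peptides may self-associate, lengthening the fitted correlation time. If r1 falls on dilution, profile the most dilute reliable sample and quote its concentration.

Subtract the blank, divide by concentration, and fit the temperatures together using Solomon-Bloembergen-Morgan theory plus an outer-sphere term. Fix the Mn-H distance near 2.83 Å, and constrain hydration number and water exchange from oxygen-17 NMR or a close analogue, because NMRD alone cannot determine everything.

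Expect roughly 50 to 100 ps for a small chelate. A flexible conjugate gives an effective correlation time and may need a Lipari-Szabo model. Add a 60 MHz benchtop point if you can, and ask your host for their fitting software beforehand.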